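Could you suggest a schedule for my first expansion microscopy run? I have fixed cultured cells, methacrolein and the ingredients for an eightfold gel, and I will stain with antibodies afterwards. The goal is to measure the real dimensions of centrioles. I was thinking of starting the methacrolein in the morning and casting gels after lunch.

Cast the gels in the morning too, because anchoring should take just 7–10 minutes. Left until afternoon, centrioles would end up about a third smaller, although the gel would swell normally. Cutting the step to a few minutes also reduces their size.

Have PBS ready, apply 0.1% (v/v) methacrolein on its own at 37 °C, and start a timer. When it rings, aspirate and wash twice for 5 minutes each.

Make the gel in PBS from 34% sodium acrylate, 12% dimethylacrylamide, 10% acrylamide, 0.0001% bisacrylamide, 1% NaCl, 0.15% TEMED and 0.15% APS. Give it an hour at 37 °C, followed by 90 minutes at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris (pH 6.8). Then wash, swell, label and swell again.

These times have not been widely tested, so verify them on about 20 end-on centrioles. Their average diameter over the independently known native value for your marker should match the gel's enlargement. Otherwise, compare anchoring for 3, 7, 10 and 20 minutes, then adjust denaturation.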